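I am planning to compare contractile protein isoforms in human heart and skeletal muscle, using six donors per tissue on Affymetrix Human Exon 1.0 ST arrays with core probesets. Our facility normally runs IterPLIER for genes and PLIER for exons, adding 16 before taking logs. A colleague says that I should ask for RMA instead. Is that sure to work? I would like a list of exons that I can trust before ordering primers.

Yes, RMA removes the skew that your facility's pipeline produces on these arrays. Whether it is also better at recognizing any particular splicing event has not been shown, so you will still need the primers.

The trouble is that IterPLIER gene signals tend to move further than the PLIER signals of the same genes' exons. An ordinary exon then seems to lag behind its gene. Among genes that are higher in heart, about 90% of significant exons will be called skipped in heart. Among genes that are lower, about 95% will be called included. Many contractile genes differ greatly in expression between your two tissues, so this bears directly on your question. Neither an expression filter nor a stricter p-value cures it.

Here is the plan.

1. Obtain the CEL files and summarize both genes and exons with RMA. This is the step that matters most. Use the log2 values as they come, with nothing added.

2. Calculate the mean heart minus skeletal muscle difference for every gene and exon. Subtract the gene's difference from the exon's to get the splicing index, and test it across your replicates. Negative values suggest skipping in heart, and positive values suggest inclusion.

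3. Correlate the index with gene log2 change across all analyzed exons. Expect nearly zero, whereas the facility's pipeline gives about -0.4 to -0.6. Go by the size of the coefficient, because even a tiny one can be significant.

4. Count skipped and included calls separately in up-regulated and down-regulated genes. Expect splits between roughly 30:70 and 70:30, and possibly a shorter list overall.

5. Set the calls aside if the correlation is near -0.4 or stronger and lopsided counts reverse with gene direction. If it is within about 0.1 of zero and the counts are reasonably even, proceed to RT-PCR.

Ask the facility for RMA at both levels, and design your primers from that list once it passes.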